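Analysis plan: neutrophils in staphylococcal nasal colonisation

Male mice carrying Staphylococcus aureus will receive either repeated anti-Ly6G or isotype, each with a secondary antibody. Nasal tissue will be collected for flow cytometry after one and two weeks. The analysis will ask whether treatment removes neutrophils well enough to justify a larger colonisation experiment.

We will stain Ly6G intracellularly to bypass masking by injected antibody, then count Siglec-F+ and Siglec-F− CD11b+ Ly6G+ cells separately. Totals can disguise uneven loss: in female C57BL/6 mice first infected with pertussis, nasal Siglec-F− neutrophils respond less consistently to this treatment. Laboratories differ in their findings, and the pattern is unestablished in males or staphylococcal carriage, so we will check it here.

Each subset's percentage depletion will be 100 × (1 − mean treated count / mean concurrent control count). We will proceed only if both confidence intervals exceed prespecified thresholds at both harvests.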